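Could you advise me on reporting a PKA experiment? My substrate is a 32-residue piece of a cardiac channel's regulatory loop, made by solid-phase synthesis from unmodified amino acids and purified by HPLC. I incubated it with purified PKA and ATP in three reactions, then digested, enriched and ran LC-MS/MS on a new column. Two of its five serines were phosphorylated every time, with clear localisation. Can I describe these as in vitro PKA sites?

Yes, report both as in vitro sites of your PKA preparation. Attribution becomes a problem with bacterially expressed substrates, which can show intermittent phosphosites without added kinase, possibly from the host or from co-purifying enzymes. Those need replicated substrate-plus-ATP controls, although laboratories differ in how much background they find and each preparation should be checked. Your peptide was made chemically from unmodified residues, so it has never met a host or its kinases. Go ahead as usual, listing the two serines with their localisation scores, annotated spectra and detection in all three reactions.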